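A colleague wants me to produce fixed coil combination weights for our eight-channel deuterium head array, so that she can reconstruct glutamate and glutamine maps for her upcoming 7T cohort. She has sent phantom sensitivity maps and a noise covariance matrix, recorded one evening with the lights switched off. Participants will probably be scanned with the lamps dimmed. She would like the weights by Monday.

These weights will only transfer if phantom and participants have similar noise covariance. Lighting electronics can add noise shared across channels, and they may have been powered even during her dark calibration. Agreement between lit and dark scans wouldn't reassure me, because both could carry that noise. I need to compare against the circuit isolated at its breaker.

Before computing anything, I'll get facilities to identify the breaker, which may be in the technical room, and confirm that we can switch it with all safety systems available. With the phantom in and the RF door closed, I'll collect noise without transmitting, holding gain and bandwidth constant. I'll alternate on, normally off and breaker off, then examine channel standard deviations, spectra and covariance.

Unless normally off is just as quiet, I'll redo the calibration with the breaker off and ask her to scan everyone that way, with participants warned and monitored, and lighting restored before they leave. Experience from one installation can't predict our room. If isolation changes nothing repeatably, her calibration stands, and participants should be scanned with the switch off to match.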